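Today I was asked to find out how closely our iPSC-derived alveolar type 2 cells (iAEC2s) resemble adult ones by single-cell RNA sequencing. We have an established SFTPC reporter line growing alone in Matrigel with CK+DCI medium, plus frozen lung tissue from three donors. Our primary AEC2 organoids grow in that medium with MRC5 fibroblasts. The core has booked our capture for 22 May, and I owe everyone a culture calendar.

My instinct is to give everything three weeks with MRC5. But within a week those fibroblasts lower SFTPC in iAEC2s and push some into a KRT17-positive transitional state. I would be creating part of the gap I'm measuring, so the iAEC2s stay feeder-free. They also reach confluence about three times sooner, and waiting raises KRT8 and KRT17. I'll match medium, confluence and capture day.

On 1 May, I'll seed 5,000 sorted primary cells with 50,000 fibroblasts per insert and leave them unpassaged. On 15 May, I'll plate iAEC2s alone in droplets at 400 cells/µL, plus 10,000 per insert as a format control. Everything gets CK+DCI every other day.

On 22 May, I'll add uncultured AEC2s from the same donors, since culture itself lowers maturation. I'll sort live cells, selecting EPCAM-positive ones from cocultures. A reporter gate would hide drift, so I won't use one.

The evidence across lines is thin, so April needs a pilot of growth, SFTPC and KRT17. My report must say that feeders and duration still differ between groups.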